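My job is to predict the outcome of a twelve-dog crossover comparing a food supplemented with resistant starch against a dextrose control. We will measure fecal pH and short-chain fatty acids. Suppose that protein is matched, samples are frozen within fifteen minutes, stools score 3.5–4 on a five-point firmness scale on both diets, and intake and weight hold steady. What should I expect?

Fermentation after collection is the common worry, but prompt freezing covers it. I pause longer over the substitute ingredient, since a control that makes animals ill flatters the treatment. Around 45% dextrose can cause diarrhea in dogs, probably osmotically, and the accompanying high pH, low fatty acids and altered microbiota can pass for a starch benefit. Reports are mixed, so stool quality is the thing to check.

Here it is normal on both diets, which leaves no diarrhea to create a false gap. I can keep the control and use the ordinary paired analysis. If the supplement increases fermentation, I expect somewhat lower pH and more fatty acids. Little difference is also plausible, since among tolerated diets even quadrupling a low resistant starch content may barely change the total.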